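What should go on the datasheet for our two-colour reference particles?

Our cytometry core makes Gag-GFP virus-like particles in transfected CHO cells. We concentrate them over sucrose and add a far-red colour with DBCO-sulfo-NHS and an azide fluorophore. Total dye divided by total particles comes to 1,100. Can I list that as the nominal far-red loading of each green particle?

Not yet, because your green particles and your far-red particles could be largely different objects. Sucrose also brings down extracellular vesicles, which can soak up nearly all this label even when outnumbered. Differences in membrane proteins are the suspected reason. The evidence is from a single HEK293 system, so CHO needs checking.

See whether vesicles could produce that number unaided. Use nanoparticle tracking to get their proportion, f = 1 − fluorescent/scattering counts, and subtract a no-DBCO sample from your average to get M. Then mock-transfect CHO cells, keep the growth history the same, and stain their vesicles exactly as before, at f times your original particle concentration. Call their dyes per particle E. If they are representative, your green particles average (M − fE)/(1 − f). Propagate the errors and see whether that exceeds zero.

Also count green-only, red-only and dual spots under a microscope, pairing peaks only within about 200 nm. Put dual/(dual + green-only), the detection limit and the corrected loading on the datasheet. If dual spots are rare, try encoding the second colour genetically.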